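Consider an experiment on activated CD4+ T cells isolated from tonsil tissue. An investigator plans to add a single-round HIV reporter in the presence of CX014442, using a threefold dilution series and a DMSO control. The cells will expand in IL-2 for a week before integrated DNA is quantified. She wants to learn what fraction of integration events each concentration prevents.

Take a sample of every condition on day 3, and then sample again on day 7. It is tempting to rely on the later time, when unintegrated DNA has cleared, but the control changes during the wait. In activated primary CD4+ T cells, drug-free cultures lose much of their integrated signal over those four days, whereas cultures with CX014442 above its IC50 keep theirs. The gap narrows, and inhibition appears weaker. The loss is thought to reflect expressing cells being outgrown, although this remains unconfirmed.

Assay replicate cultures by nested Alu-LTR qPCR, with CCR5 for normalization. Subtract the background estimated from uninfected cells and a control lacking Alu primers. The fraction prevented is 1 − (treated copies/DMSO copies). Plot it for both days, treating day 3 as the working estimate rather than a validated standard.

Finally, calculate retention as late copies divided by early copies for DMSO and each concentration. Even retention, with signals above background, makes either harvest acceptable. When retention depends on concentration, base the fraction prevented on day 3.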